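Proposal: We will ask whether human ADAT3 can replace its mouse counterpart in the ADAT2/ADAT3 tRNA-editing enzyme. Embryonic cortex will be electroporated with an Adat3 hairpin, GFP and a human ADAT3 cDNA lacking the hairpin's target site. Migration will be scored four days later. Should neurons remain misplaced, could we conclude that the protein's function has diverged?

Review: No, because the design supplies one member of a pair and relies on the cell for the other. A protein made in excess of its stabilising partner can aggregate and contribute little. That is probably why even a resistant copy of the normal gene fails to restore migration when added alone after Adat3 knockdown. A perfectly competent human protein could therefore look defective, or the hairpin could be blamed unfairly.

ADAT2 needs to be supplied too, although the hairpin never targets it. First establish rescue with resistant mouse ADAT3 plus ADAT2, alongside empty vector, each subunit alone and a non-targeting control. Then substitute human ADAT3, keeping ADAT2 present and protein levels comparable. Failure of ADAT3 alone should be reported as proof of neither divergence nor an off-target effect.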